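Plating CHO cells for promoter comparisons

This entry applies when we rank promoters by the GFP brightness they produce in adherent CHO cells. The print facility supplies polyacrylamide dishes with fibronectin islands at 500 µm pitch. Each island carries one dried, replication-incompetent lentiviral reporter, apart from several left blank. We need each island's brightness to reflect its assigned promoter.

Most people would rinse the dish and later wash off floating cells, but either step may sweep vector onto neighbouring islands and make a weak promoter look stronger. Left alone, dried vector seems mostly to stay put.

1. Keep dishes on ice and plate on printing day, because freezing reduces transduction.
2. Pipette cells gently onto the unrinsed surface in complete medium, at about 40% confluence, to limit disturbance of the spots.
3. Allow 30 motionless minutes at room temperature so that cells can attach.
4. Transfer smoothly to 37 °C and 5% CO₂ without changing the medium. Floating cells need no removal, because the gel prevents growth between islands.
5. On the first run, also prepare rinsed dishes from the same batch. The advice rests on one laboratory's qualitative experience with HEK293 cells, and CHO cells may differ.
6. After two to three days, calculate the fraction of cells that fluoresce on blank islands, since this estimates stray transduction. Keep omitting rinses unless the rinsed dishes prove cleaner.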